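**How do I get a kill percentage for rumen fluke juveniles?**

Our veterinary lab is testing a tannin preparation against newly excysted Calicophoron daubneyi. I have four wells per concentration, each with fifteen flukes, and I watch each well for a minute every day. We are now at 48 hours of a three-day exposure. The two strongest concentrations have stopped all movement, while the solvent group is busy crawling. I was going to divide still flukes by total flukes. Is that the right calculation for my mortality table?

**Best answer**

A fluke that has stopped moving may still have intact membranes and working enzymes. Your fraction therefore measures immobilisation, and it could greatly overstate mortality. In the related liver fluke, juveniles can lie completely still yet live for days, even at doses some three orders of magnitude above the motility IC50. Watching for longer will not tell you which of yours are dead.

You need a separate viability readout on the same animals. I would begin with the liver fluke staining conditions, but I cannot promise that they transfer to your species.

First, test the procedure on healthy and heat-killed spares. Also try briefly adding your preparation to killed flukes before washing, to check that it does not mask the signal.

At 72 hours, score movement against that day's solvent group. Without delay, give the flukes three washes in phosphate-buffered saline warmed to 37°C. Stain with fluorescein diacetate at a final 0.5 µg/mL and propidium iodide at a final 4 µg/mL, keeping them dark at 37°C for 20 minutes. Take green and red fluorescence images.

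Look at the controls before anything else. The solvent group should glow green and the killed group red. If so, record each treated fluke as viable (green with no red), dead (red with no green) or ambiguous.

Percentage viability is 100 × the number viable / the number examined. Tabulate all three counts by well and concentration, and put movement in its own column. Only the confirmed dead belong under mortality. Without a working stain, give the number moving, say that the preparation inhibits motility, and put "not determined" for survival.

Bear in mind that a green, motionless fluke is viable only as of that moment. Recovery needs a washout followed by further culture, and staining says nothing certain about infectivity or effects on adults.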